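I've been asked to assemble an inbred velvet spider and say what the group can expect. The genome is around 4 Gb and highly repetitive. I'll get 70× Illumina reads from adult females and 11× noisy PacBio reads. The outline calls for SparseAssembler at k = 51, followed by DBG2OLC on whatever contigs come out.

"Whatever comes out" bothers me, because I'd be navigating by markers I haven't examined. A marker repeated in many places makes different places look the same. My contigs will tell DBG2OLC which long reads meet, and the very deep ones, probably collapsed repeats, could match reads from anywhere. Shallow and tiny ones won't help much. As written, I may get a smaller, choppier assembly than I could, and wrongly blame the PacBio coverage.

I'll plot depth against length first. The single-copy band should lie well below 70, since the assembler reports k-mer depth. I'll keep contigs over 300 bp at about half to 1.5 times its centre. I should warn everyone that losing most contigs, and perhaps 40% of the bases, can actually give a longer and more contiguous draft. I'll promise no figure until I've run the unfiltered set alongside, with matching settings.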